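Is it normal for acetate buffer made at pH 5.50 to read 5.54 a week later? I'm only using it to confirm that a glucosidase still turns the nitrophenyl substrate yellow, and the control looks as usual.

Yes, that's normal. A difference of 0.04 pH units is within ordinary variation from meter calibration and temperature, and it won't affect a yes/no glucosidase check. With the control behaving as usual, carry on with the same buffer. Keep it capped in the fridge, and replace it if it turns cloudy or grows anything.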